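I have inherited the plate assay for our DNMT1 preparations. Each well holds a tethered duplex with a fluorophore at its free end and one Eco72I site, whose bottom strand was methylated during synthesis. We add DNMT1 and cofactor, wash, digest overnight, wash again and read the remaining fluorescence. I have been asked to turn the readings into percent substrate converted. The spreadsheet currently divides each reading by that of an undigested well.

Fluorescence stays in a well whenever Eco72I fails to release the labeled end, and that can happen without any help from DNMT1. My starting substrate is hemimethylated, which gives partial protection. In solution, 1.8 units per pmol for 16 hours at 37 °C cuts very roughly half of such DNA. A dead preparation could therefore score about 50% in this spreadsheet.

Would moving the methyl group to the top strand help? No, either arrangement is partly cut, even though the methyl sits beside the cleaved bond.

I also can't borrow the figure of one half, which is only a rough gel estimate and may change on a surface. I need wells of unmethylated, top-methylated, bottom-methylated and doubly methylated duplex, all with the same flanks and loading. I'll find a dose that strips the unmethylated wells to background while sparing the doubly methylated ones.

The bottom-methylated wells then give h, the fraction released from unconverted substrate. With no unmethylated sites in my reactions, their released fraction is C = hH, where H is the share still hemimethylated. I'll report conversion as 1 − C/h.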